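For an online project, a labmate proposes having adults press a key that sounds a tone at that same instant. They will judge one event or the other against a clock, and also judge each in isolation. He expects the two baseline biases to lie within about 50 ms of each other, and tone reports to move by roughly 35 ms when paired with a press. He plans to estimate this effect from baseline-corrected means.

Each clock report combines an event's time with personal bias and noise, and occasionally someone may report the other event. When the events are hundreds of milliseconds apart, those swaps can imitate binding, making individual fits to untrimmed trials worthwhile. Here the tone coincides with the press, so a swap costs, on average, only the difference between baseline biases. Even 4% of 50 ms is just 2 ms, far short of the expected 35 ms. His plan is sound, and he should go ahead with the means.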